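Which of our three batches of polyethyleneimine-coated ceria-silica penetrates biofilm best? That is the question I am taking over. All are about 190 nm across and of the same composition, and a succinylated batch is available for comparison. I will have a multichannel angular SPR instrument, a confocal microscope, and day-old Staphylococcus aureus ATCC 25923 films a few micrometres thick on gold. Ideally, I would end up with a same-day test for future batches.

A same-day test cannot rest on the angle, because it falls for around eight hours with cationic and anionic particles alike. Minimum reflectivity starts rising during that fall with cationic particles, so that is my early signal. Its likely source is scattering or absorption at the base, but restructuring of the film could also produce it. To turn it into a ranking, I need a calibration.

1. I will collect full scans throughout growth and wait for the signals to plateau.

2. I will run cationic, succinylated and particle-free channels together at 37°C and 50 μL/min, dosing particles at 100 μg/mL and calling the injection time t₀.

3. I will fit every dip for its angle θ and minimum reflectivity R. Any depth normalisation must be off, or I will erase my signal.

4. I will calculate ΔR = R(t) − R(t₀) and Δθ = θ(t) − θ(t₀), then subtract the particle-free values, since growth shifts both.

5. For the calibration run, I will use fluorescent particles whose brightness I have measured. Amine-reactive dye added after coating may label the succinylated batch less, making dim particles look like scarce ones.

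6. I will image those channels hydrated at 3–4 hours and see whether ΔR tracks the amount at the base. The plasmon senses only the lowest 300–400 nm, so particles higher up can coexist with flat reflectivity.

7. I will let matching runs continue for 24–48 hours. With cationic particles, I expect R eventually to gain roughly 0.3 and the angle to finish about 2° above baseline, supporting accumulation at the base. With the succinylated batch, R should stay flat and the angle should return to baseline.

If the images bear out ΔR, its size and speed will be the first things I try for ranking the batches at equal concentration. Until then, I will report sustained rises as strong interaction and leave the batches unranked.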